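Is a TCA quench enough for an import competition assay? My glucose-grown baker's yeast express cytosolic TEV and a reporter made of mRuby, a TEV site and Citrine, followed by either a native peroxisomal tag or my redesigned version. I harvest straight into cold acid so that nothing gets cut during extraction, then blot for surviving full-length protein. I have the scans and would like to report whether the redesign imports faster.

Quenching cannot undo cleavage that happened inside living peroxisomes. TEV probably gets there bound to its substrate, though this is unproven, so very different tags can give matching blots.

Use confocal images to see where mRuby stayed, since only mRuby imported before cutting reaches the organelle. Draw peroxisome masks from Citrine and obtain B, the background-corrected mean mRuby intensity in the masks over that in the cytosol. Peroxisomes fill about 0.85% of the cell, so the imported fraction is 0.0085B/(0.0085B + 0.9915). Your redesign is faster if that fraction is higher at equal protease expression.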